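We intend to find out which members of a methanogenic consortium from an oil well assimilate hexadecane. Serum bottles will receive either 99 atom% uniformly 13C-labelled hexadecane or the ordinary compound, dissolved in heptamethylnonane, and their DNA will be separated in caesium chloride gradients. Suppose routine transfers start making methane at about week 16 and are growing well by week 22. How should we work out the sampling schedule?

Follow methane in both treatments and harvest each during its own exponential phase, even if that puts the harvests weeks apart. The reason follows from how labelled DNA accumulates.

Heavy DNA forms as cells grow on labelled carbon, and methane above background tracks the substrate's conversion. During exponential growth, net methane is roughly M(t) = A × exp[k(t − L)], where A is a scale factor, k is the growth rate and L is the lag. Even with identical A and k, two growing treatments harvested together differ by a factor of exp(kΔ), where Δ is the difference in lag. A bottle still in its lag has made little or no heavy DNA.

Your routine transfers give L for ordinary hexadecane only. Although ordinary carbon isotope effects are small, labelled hexadecane can add about two months to a four-month lag, and some bottles may still be inactive then. The cause is unknown and might lie in the isotope or the preparation. Your Δ could be different, or zero, so it has to be measured.

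1. Inoculate labelled, unlabelled and substrate-free bottles from one culture, with at least three per treatment. Add spare labelled bottles and allow extra months.
2. Measure headspace methane in every bottle every one to two weeks.
3. Calculate M as each bottle's methane minus the substrate-free mean, and compare the curves.
4. Harvest only active bottles in exponential phase, and compare gradients from corresponding phases. This does not shorten the lag, but late starters can still yield usable labelled DNA.

If a lag appears and its cause matters, check the stock's purity and concentration by GC-MS and try a repurified or independent lot. Change reagent if the lag disappears. If it persists, isotope sensitivity becomes more plausible, so budget more time or try a lower labelling level.

Harvest together if the curves overlap, and otherwise let each curve set its own date.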